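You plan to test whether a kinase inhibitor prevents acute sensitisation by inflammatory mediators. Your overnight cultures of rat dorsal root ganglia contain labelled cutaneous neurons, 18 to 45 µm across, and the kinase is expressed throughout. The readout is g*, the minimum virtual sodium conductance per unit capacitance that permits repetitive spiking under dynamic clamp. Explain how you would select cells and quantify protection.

Model answer: Protection is the shrinking of a change, and here that change is measured in a mixed population whose members may start at different levels. When a stimulus drives everything towards one endpoint, whatever starts nearest moves least, and offers the least change to prevent.

Which neurons start nearest has to be known from measurement. The evidence, though limited, points to the small ones, which are already close to repetitive spiking. Choosing them as likely nociceptors could make an effective inhibitor look useless.

I would therefore select somata above 30 µm that spike transiently at baseline and convert with added conductance. Mediators lower their g* by roughly 45–65%, against 10–30% in small cells. Before and during exposure, I would reset the membrane to −65 mV and find rheobase with two-second steps. I would then raise the conductance, rechecking rheobase, until that stimulus evokes more than three spikes. A cell that fires repetitively with mediators alone scores zero and stays in. Because log ratios fail at zero, I would compare absolute falls between inhibitor and vehicle, accounting for baseline.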